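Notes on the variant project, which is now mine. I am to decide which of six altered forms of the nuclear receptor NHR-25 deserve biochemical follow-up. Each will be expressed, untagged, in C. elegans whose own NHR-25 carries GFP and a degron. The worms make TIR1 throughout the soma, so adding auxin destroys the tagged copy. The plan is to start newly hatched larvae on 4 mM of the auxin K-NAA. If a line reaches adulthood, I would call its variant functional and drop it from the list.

A rescue test only works if unrescued worms fail it, and mine would pass. In larvae with TIR1 throughout the soma, NHR-25 depletion arrests none on 4 mM K-NAA, although it arrests most on 4 mM IAA, another auxin. Adults have abnormal gonads on both. By counting adults on K-NAA, I could declare six useless proteins functional.

So I need to establish the unrescued baseline on both auxins and read every variant against it.

1. I'll pour four kinds of plate: 4 mM IAA, matched ethanol, 4 mM K-NAA and plain medium. With IAA at 400 mM in ethanol, the match is 1%.
2. I'll divide synchronized first-stage larvae from each line among all four, including the tagged strain with no added variant.
3. The parent carrying only TIR1 goes on all four too, so that I can recognize toxic plates.
4. I'll follow at least 100 animals per condition for four days, recording arrest, stage reached and adult gonad shape.
5. I'll wait at least two hours before judging GFP loss, since some TIR1 constructs take that long. Dark nuclei can't stand in for the growth score, because K-NAA clears NHR-25 from vulval precursor cells perfectly well.

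Wherever the auxins disagree, I'll repeat on fresh plates and keep both results in the report. If my unrescued strain shows no defect on either, I'll examine depletion at that same dose and stage. Lingering GFP would make the run inconclusive, and even invisible amounts of protein might suffice, so with the signal gone I would turn to a null allele.

A variant that passes might still have faults that neither auxin exposes, so my wording will be "rescues growth and gonad shape." I'll order IAA today and drop a variant only if it corrects the defects that unrescued worms show on each auxin.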